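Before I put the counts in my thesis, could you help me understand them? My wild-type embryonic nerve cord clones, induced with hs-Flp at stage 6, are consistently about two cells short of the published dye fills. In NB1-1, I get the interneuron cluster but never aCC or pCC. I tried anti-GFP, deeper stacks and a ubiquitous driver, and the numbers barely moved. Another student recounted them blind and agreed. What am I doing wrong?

Probably nothing. Your clones most likely start one division late. aCC and pCC come from the first ganglion mother cell of NB1-1, which is born soon after the neuroblast delaminates, roughly an hour after stage 6. Even after an early shock, recombination seems to happen once the neuroblast has delaminated, often after its first division. That first daughter therefore escapes labeling, whereas dye marks the neuroectodermal precursor immediately. One missed ganglion mother cell costs two neurons, which fits your shortfall and explains why better detection didn't help.

To check, co-stain for Eve. Eve-positive, GFP-negative aCC and pCC show that the cells exist but lie outside the clone. They migrate forward, so look just anterior to the cluster. If you have NB4-2 clones, expect the firstborn RP2 to be missing from most of those too.

You could also shock 30 to 45 minutes earlier, during cellularization, but survival is poorer and it probably won't recover the pair. If your system uses mitotic recombination rather than a flip-out, only one daughter of the recombining division is marked, which can also exclude the pair. For complete lineages, DiI remains the fallback.

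Your counts are usable. Report them as cells labeled after stage 6 induction, without adding two, and explain that the earliest progeny are probably excluded, with NB1-1 as your evidence. Present the timing as an inference from which cells are missing. Comparisons between identically induced genotypes remain reasonable, provided their developmental timing is similar.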